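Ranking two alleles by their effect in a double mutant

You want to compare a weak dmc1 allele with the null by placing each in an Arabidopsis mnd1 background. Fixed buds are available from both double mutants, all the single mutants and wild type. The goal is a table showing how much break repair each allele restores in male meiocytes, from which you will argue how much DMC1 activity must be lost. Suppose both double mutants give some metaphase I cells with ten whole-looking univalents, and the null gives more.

The usual approach is to rank the alleles by their percentage of clean first-division cells, but that percentage does not measure repair. In male meiosis of Arabidopsis mnd1 dmc1, a large minority of cells have apparently intact univalents, and still almost every cell is fragmented in the second division. Your table could thus rank two alleles for a rescue that neither provides. Larger metaphase I samples would leave the error untouched.

The same gap is not established for your weak-allele combination, so test each genotype separately.

1. Prepare spreads from a range of bud sizes, so that every plant supplies both divisions. Include wild type, mnd1 and each dmc1 allele alone.
2. Record the fraction of fragmented cells from metaphase I to anaphase I.
3. In those same plants, record the fraction at anaphase II, and note chromatid links. This is the count on which the ranking depends. Metaphase II cannot substitute, since the sisters have yet to part.
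4. Distinguish broken pieces from whole chromosomes. Univalents move to the poles at random, so uneven groups alone are not damage.
5. Compare the two fractions. A clear rise at anaphase II means that the early count exaggerates rescue for that allele.
6. Treat cells lacking both fragments and links at anaphase II as evidence of repair only if breaks formed in that genotype.
7. Use seed set as support, comparing each double mutant with both of its single mutants. Random segregation lowers fertility in dmc1 even when nothing breaks.

Give the table a separate column for each division, and rank repair by the later one. If nearly all anaphase II cells are fragmented with both alleles, state that they differ in how much they soften the meiosis I phenotype and that neither restores repair.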